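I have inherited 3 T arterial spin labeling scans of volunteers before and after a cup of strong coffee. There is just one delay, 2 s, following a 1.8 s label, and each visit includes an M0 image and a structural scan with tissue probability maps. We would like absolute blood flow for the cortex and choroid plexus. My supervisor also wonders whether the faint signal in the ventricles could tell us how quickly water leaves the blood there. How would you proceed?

Your images record tagged water wherever it sits at readout, and by two seconds some has entered the cerebrospinal fluid (CSF), where it relaxes slowly. Standard gray/white correction assumes that fluid is silent, so neighboring tissue inherits its signal. Expect an excess near a tenth in cortex and three tenths in the plexus, although single-delay flow estimates gain somewhat less from fixing it.

Register the gray, white and CSF maps to the difference images, making sure the plexus counts as gray. Around each voxel, take a 5×5 in-plane patch and build a 25×3 matrix of those fractions. Solve by least squares against the 25 difference values, then put the gray coefficient into your usual single-delay flow equation.

Support for improved accuracy comes only from simple simulations. To see the effect yourself, drop the CSF column and check that values rise mostly along fluid borders.

Your supervisor's question needs another acquisition, with echo times around 1.3–1.8 s. Arteries pass through CSF spaces, so the fluid coefficient mixes their signal with exchanged water, even after masking. It is also unstable wherever a patch holds little fluid.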